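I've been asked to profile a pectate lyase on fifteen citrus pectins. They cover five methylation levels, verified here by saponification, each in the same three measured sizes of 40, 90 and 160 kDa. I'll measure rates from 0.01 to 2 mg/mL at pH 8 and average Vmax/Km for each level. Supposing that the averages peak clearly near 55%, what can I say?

Most people would first distrust the suppliers' esterification figures, but ours were measured in-house.

I am grouping materials by one trait while another varies, and a group enriched in a score-changing trait can stand out falsely. Heat-set protein gels, for instance, can seem to have weak networks, probably because they contain more voids. For lyases, short chains often go with faster cleavage, and length can predict activity better than methylation. But the bias needs some level to have more than its share of short chains, and every level here has the same three sizes.

I'll plot the averages as planned and read such a peak as a preference for moderate methylation. Because methylation often moves Km more than Vmax, I'll state that this describes dilute substrate and may not hold at saturation.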